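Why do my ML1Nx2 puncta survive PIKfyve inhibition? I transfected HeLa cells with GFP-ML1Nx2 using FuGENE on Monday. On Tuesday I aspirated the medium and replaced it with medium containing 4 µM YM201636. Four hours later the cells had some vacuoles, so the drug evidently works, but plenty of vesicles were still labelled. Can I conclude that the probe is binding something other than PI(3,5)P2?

Check drug delivery first. YM201636 can precipitate with transfection reagents, and one aspiration leaves some reagent behind. Your vacuoles do not settle this, because mild vacuolation occurs at 100 nM, a fortieth of your intended dose.

Repeat with at least three washes before treatment. For each wash of a 35 mm dish, gently add 2 mL of warm, drug-free complete medium, rock and aspirate, keeping the cells wet. Handle all controls identically. Then add inhibitor diluted in fresh medium that has never touched FuGENE, and start your four hours.

Look for crystals after dosing and before imaging, using transfected vehicle cells as the reference. Also give the same drug medium to mock-transfected and untransfected cells. Particles or weaker vacuolation in the mock dish call for more washes before more drug. These checks matter because the advice comes from bench observation, and three washes is not a tested optimum.

Your regimen can nearly abolish labelled vesicles. If they still persist, try 30 to 100 nM apilimod for four hours before invoking the probe's disputed specificity.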